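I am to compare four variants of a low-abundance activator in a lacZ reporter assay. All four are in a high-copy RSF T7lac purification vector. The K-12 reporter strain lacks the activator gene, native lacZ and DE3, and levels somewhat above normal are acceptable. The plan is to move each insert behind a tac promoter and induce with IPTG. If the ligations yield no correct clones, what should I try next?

IPTG switching on the host's own β-galactosidase would be the usual worry, but that gene is gone.

What interests me is why we are cloning at all. We have declared the existing constructs silent in this host without measuring them. Disabled systems often keep a trickle of activity, and many copies of a trickle can satisfy a small demand. A tetracycline switch that shuts properly in E. coli can run almost fully on without inducer in Pseudomonas putida, possibly for want of repressor. Its label says little about its output in a new host.

Here I have many plasmid copies and need very little activator. Assuming zero would underestimate the supply, and send me through more ligations for protein I may already be able to make.

That analogy cannot tell me whether I keep any control. As it happens, a high-copy T7lac plasmid can respond to IPTG and exceed native levels without T7 polymerase. Host polymerase may be responsible, and the evidence is narrow. So next I will transform the four original plasmids, give 0, 3, 5, 10 and 15 µM IPTG, plus 100 and 1000 µM, and harvest at OD600 0.6. An immunoblot normalised to total protein will let me choose doses that equalise the variants, with empty vector assayed at each dose used.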